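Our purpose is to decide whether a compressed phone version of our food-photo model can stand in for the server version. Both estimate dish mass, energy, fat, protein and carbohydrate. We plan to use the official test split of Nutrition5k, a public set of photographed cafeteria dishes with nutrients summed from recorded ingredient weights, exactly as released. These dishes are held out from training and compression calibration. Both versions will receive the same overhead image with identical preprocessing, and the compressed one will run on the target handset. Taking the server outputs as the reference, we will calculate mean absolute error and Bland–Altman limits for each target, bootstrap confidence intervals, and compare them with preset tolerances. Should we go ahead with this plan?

The question is whether two versions of one model agree closely enough to be interchangeable. Nutrition5k's nutrient values are sums from ingredient weights, so they carry weighing and food-table errors. Those values never enter this calculation, however. Each difference is a phone output minus a server output for the same image, so even a badly mislabeled dish contributes a valid comparison.

Using the server as the reference also means that its mistakes go unpenalized when the phone repeats them. That would undermine a claim about nutritional accuracy, but a faithful substitute is supposed to reproduce the original's behavior. The reference fits the stated decision.

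Compression can tune a model to its calibration images, and phone hardware can round numbers differently from a desktop simulation. Either could make agreement look better than it will be in use. Here the dishes are excluded from both training and calibration, and the compressed model runs on the target handset. Identical preprocessing then leaves compression and on-device execution as the sources of disagreement, which are the things being tested.

The fixed overhead view and cafeteria menu narrow the range of inputs. Could that manufacture agreement? It could if the dishes were so alike that both models returned nearly constant answers, but they vary widely in mass and composition, so all five outputs get exercised. If compression clips large predictions or introduces a proportional bias, the differences will grow with dish size and show up in the Bland–Altman analysis. Mean absolute error prevents positive and negative errors from cancelling, while separate results for each target stop good mass estimates from hiding poor fat estimates. With tolerances fixed beforehand, the results cannot shift the standard for passing.

I am confident that this is a sound test of whether the phone version can stand in for the server version on such images. Go ahead as planned.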